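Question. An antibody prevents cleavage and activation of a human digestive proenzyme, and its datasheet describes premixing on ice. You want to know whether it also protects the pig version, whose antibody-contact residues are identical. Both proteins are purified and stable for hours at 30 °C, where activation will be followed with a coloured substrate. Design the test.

Model answer. Altered contact residues are the obvious worry, but these are conserved.

What remains is that the only available procedure was developed for one of the two proteins. Related molecules can need different conditions, so an inherited recipe may fail the newcomer. Similarly, the standard buffer for encasing proteins in silica suits basic proteins but can yield almost no powder with acidic ones, probably because they attract silica poorly.

Copying the cold premix could leave a slower-binding pig protein unoccupied when irreversible cleavage begins, falsely suggesting species specificity. This happens with one antibody against mouse BAK, a cell-death protein, and merits checking here.

I would allow binding at assay temperature before judging reactivity. I would incubate each proenzyme with excess antibody for 30 minutes at 30 °C, alongside a set on ice, and only then add activator. I would include antibody-free and warmed, activator-free controls, check binding on a native gel, and report inhibition with its pre-incubation temperature.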